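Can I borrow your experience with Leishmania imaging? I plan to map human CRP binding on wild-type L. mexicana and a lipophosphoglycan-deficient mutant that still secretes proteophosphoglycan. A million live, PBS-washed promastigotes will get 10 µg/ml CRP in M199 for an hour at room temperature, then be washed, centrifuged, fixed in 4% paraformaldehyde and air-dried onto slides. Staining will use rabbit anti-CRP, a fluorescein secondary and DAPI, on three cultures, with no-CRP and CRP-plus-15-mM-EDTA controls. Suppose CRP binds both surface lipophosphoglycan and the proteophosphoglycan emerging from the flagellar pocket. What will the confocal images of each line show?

At first glance, wild-type cells should be outlined in green, with both lines showing a plume at the flagellar pocket and controls showing only DAPI.

But would that plume survive? Lipophosphoglycan is membrane-anchored, whereas secreted proteophosphoglycan is only loosely attached. Spinning and resuspending before fixation will probably discard much of it, along with its CRP.

So I'd expect surface-stained wild type and a largely dark mutant, perhaps with occasional dots where material is sheltered inside the pocket. That darkness wouldn't rule out proteophosphoglycan binding. To preserve it, let cells settle on poly-L-lysine, add CRP there and fix before gently washing, treating the controls identically.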